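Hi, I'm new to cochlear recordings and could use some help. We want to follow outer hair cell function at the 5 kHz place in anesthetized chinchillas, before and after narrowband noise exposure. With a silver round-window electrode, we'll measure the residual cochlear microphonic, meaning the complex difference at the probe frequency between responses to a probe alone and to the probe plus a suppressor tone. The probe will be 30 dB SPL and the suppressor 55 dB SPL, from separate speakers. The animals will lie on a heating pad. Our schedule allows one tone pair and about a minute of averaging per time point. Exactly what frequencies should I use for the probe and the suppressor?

The familiar arrangement, with the probe at the frequency of interest and the suppressor close beside it, comes from otoacoustic emission measurements. It works there because the emission arises largely near the peak of the probe's traveling wave. A round-window electrode instead sums hair cell currents, weighted by proximity and with their phases intact. Near the probe's peak, phase rotates rapidly with position, so neighboring contributions largely cancel. Two tones near 5 kHz therefore risk a small residual that depends on how completely those currents cancel, and which could even grow after damage.

The residual comes from cells that both respond to the probe and are affected by the suppressor. A 55 dB SPL suppressor drives transduction toward saturation mainly around its own peak, so it can select the location. This fixes the suppressor at 5 kHz. The probe should then be low enough that its wave passes through that region with little phase rotation, allowing the local currents to add. About an octave lower satisfies this condition.

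Going much lower brings a different cost, because phase-locked neural potentials contaminate round-window recordings increasingly below about 2 kHz. An exact octave is also undesirable, since the difference tone would fall on the probe frequency. A ratio of 2.1 gives a probe near 2,380 Hz and a difference tone at 2,620 Hz, which is easily resolved.

The probe receives little amplification at the 5 kHz place, but coherent summation and a minute of narrowband averaging should make the residual measurable. Separate speakers limit intermodulation in the sound source, and the heating pad limits thermal drift, so neither needs changing.

Use a 2,380 Hz probe at 30 dB SPL and a 5,000 Hz suppressor at 55 dB SPL. Read the residual at 2,380 Hz as a measure of outer hair cell function near the 5 kHz place. Confidence is fairly high in placing the suppressor at the target, and moderate that this exact probe frequency is optimal.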